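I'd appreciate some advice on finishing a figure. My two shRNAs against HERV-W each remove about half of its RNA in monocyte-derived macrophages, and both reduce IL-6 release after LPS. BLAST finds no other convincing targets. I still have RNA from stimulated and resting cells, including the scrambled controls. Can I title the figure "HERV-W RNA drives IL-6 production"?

First measure about five other endogenous retrovirus families that your macrophages express, including ones bearing no resemblance to your shRNAs. They could have dropped too, perhaps because weaker interferon or NF-κB signaling quiets their promoters. That explanation is unproven, but neither BLAST nor agreement between shRNAs excludes it.

Run family-specific qPCR for each shRNA, with and without LPS, including no-reverse-transcriptase controls. Compute 2^(−ΔΔCt) against reference genes and scrambled cells. If others drop, your title should credit several families. Claim specificity only over families whose confidence intervals rule out a meaningful loss.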